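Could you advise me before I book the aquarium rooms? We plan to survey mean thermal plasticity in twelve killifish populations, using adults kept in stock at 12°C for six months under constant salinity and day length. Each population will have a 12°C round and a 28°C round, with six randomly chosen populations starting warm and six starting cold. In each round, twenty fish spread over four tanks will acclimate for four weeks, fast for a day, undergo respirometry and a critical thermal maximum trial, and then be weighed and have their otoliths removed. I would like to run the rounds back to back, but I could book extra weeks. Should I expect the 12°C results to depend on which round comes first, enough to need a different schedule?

We would worry about order if fish carried their warm acclimation, or the heat shock of a critical thermal maximum trial, into the cold round. But each round ends with otolith removal, which is terminal. The second round must therefore use new fish from the 12°C stock, and no fish tested cold will have been through the warm round. Extra weeks would give us no recovery benefit.

Could the wait itself matter? Our second-round fish will be about a month older, but they are adults that have already spent six months at 12°C under constant salinity and day length. We have little reason to think they are still adjusting to captivity. An internal seasonal rhythm could persist, but a longer interval would tend to separate the rounds further, and randomly starting six populations at each temperature balances any shared drift in the overall mean.

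Could the rooms carry something over instead? Water and equipment change temperature within hours to days, which is short against four weeks of acclimation. Microbial growth in warm respirometers could inflate later oxygen readings, but ordinary cleaning and blanks deal with that, whereas waiting would not.

We might also wonder about the cold fish staying at their stock temperature while the warm fish have only four weeks to adjust. That defines the plasticity we are measuring, but it is the same whichever round comes first.

So we should book the rounds back to back and keep the randomised order as planned. We can be quite confident that any order effect on the 12°C results will be too small to justify a different schedule.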